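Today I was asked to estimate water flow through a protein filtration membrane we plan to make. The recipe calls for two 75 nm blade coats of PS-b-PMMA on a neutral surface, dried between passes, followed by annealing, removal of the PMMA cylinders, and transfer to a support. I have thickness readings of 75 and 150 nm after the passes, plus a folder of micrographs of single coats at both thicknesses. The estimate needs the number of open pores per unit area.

The natural first move is to count pores in the 150 nm single coat, but that could badly misjudge flow. My thicknesses add, so the lower coat probably survives. Each layer may order before they merge, fixing an orientation that outlasts annealing. I'll start from the 75 nm images instead. If those cylinders stand upright, I'll provisionally assume they join into through-pores, even if the thick coat looks random. Joining isn't guaranteed, so I'll check an oxide-infiltrated cross-section of the real stack and count only cylinders that span it.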